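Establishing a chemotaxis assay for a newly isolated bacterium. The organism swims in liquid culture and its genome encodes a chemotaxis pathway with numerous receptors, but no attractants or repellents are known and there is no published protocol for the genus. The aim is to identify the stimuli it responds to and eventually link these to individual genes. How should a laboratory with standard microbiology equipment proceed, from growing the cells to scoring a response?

Start with soft agar plates to find attractants, then confirm them with capillary assays. First compare media and growth phases under the microscope to find when most cells swim. If motility is patchy, pick from the edge of a spreading colony two or three times and freeze that stock.

Inoculate 0.25 to 0.3% agar containing tenfold diluted rich medium, then minimal medium with individual carbon sources at about 1 mM. Try amino acids, organic acids, sugars and compounds from the habitat. Sharp expanding rings suggest chemotaxis, but also depend on growth and metabolism.

For confirmation, or compounds that don't support growth, wash cells gently into 10 mM potassium phosphate, pH 7, with 0.1 mM EDTA, adding salt for marine isolates. Check that they still swim and adjust to an OD600 of 0.05 to 0.1. Insert 1 µl capillaries containing 0.01 to 10 mM neutralised compound for 30 minutes, then plate the contents. Run triplicates on three days, with buffer blanks and 0.1% Casamino Acids as a likely positive. Reproducible accumulation above twice the blank is worth pursuing. For repellents, look for clearing around agarose plugs containing the compound.

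Delete cheA first to validate the assay, then delete and complement candidate receptors. If redundancy hides phenotypes, screen purified ligand-binding domains by thermal shift.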